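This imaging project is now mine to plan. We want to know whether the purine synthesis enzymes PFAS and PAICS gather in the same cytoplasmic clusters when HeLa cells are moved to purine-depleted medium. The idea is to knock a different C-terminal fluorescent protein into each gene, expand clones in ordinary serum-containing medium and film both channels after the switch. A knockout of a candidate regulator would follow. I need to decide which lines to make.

The quick route would be to approve each knock-in separately and trust the combination. But ordinary serum supplies purines for salvage, so a line with poor synthesis could look fine until the day I image it.

There's a precedent in budding yeast. In one background, if not more, C-terminal tags on Arg2 and Arg5,6 make cells arginine-dependent, even though each alone leaves plate growth normal. In the sam5Δ mutant that pair is tolerated, and Arg7 with Arg5,6 fails. I can't infer that human purine enzymes behave likewise, but I have good reason to look.

Could I avoid two tags? For counting each enzyme's clusters, yes, and I'll use single knock-ins for that. Watching them meet in a living cell needs both, so I'll adapt the yeast growth comparison.

First, I'll derive two independent double knock-in clones and verify every allele, since an untagged copy could cover a defect. My controls will be untagged cells and both single knock-ins.

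Next, I'll wash all five lines and seed equal numbers in purine-free medium with dialysed serum, with and without hypoxanthine. Hypoxanthine feeds salvage, playing the part that added arginine plays for yeast. I'll count cells over several doublings so that stored purines don't hide a difference.

Then I'll compare the curves. Both clones must keep up with the controls. If either slows without hypoxanthine, I won't film that pair, and I won't claim the tags broke a cluster, because growth can't show that. Shifting or swapping one fluorophore would be a gamble worth taking, followed by the same growth test.

The regulator knockout gets its own full panel. And if we want to say that clustering speeds synthesis, I'll need isotope incorporation in the tagged lines, however well they grow.

I'll order dialysed serum with the editing reagents and schedule two-colour imaging only for genotypes in which both clones pass.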